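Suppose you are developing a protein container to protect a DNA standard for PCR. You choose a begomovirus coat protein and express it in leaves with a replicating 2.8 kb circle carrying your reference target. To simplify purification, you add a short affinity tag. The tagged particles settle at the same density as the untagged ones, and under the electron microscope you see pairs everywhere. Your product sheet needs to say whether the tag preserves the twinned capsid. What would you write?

For now, you can write only "paired particles". Density tells you roughly how much protein accompanies the DNA, so it supports packaging and leaves the architecture open. And DNA this long allows two separate round shells to sit together, probably on a shared tether. We call those doubles, and a protein that has lost its geminate interface can still make lots of them.

So train your eye on the place where the lobes touch. Does a straight line run right across the particle? Count that as geminate, G. Do you see two rounded edges with no such line? That is a double, D. Call single shells I, and record doubtful cases apart.

Learn the distinction on untagged particles prepared in exactly the same way, then score both samples blind. Calculate G/(G + D + I) and G/(G + D). If you find no geminates among n particles, your approximate 95% upper limit is 3/n.

The evidence behind this warning is limited and qualitative, and your tag may be harmless. You show that by finding true geminates as often as in the untagged control.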